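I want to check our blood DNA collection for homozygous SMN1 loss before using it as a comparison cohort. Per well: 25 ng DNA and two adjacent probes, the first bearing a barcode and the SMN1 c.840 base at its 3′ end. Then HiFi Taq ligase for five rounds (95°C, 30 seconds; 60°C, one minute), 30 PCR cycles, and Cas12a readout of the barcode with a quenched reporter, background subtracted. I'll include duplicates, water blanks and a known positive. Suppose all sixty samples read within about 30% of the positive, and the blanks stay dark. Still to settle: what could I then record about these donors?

The barcode probe could do more than serve as a ligation substrate, because leftover single-stranded DNA can activate Cas12a if it is complementary to the guide. However, water blanks taken through the whole procedure contain the same probes, enzymes and reporter. Their darkness argues against this, as well as against template-independent ligation and reagent contamination. The brief heating steps cause far too little DNA damage to matter.

The genomic DNA also supplies SMN2, which binds the same probes. Its mismatch lies at the 3′ side of the upstream probe, where HiFi Taq discriminates strongly at 60°C. To disguise a deletion, rare misligation would have to be amplified to at least 70% of the positive signal. That requires a heavily saturated readout, which an SMN1-null, SMN2-positive control would expose. It also requires an affected donor, and at roughly one in 10,000 births, that is unlikely among sixty.

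Ordinary compression of a twofold difference is much more plausible after 30 PCR cycles and catalytic reporter cleavage. Similar signals therefore do not establish equal copy numbers, but a presence test does not need them to.

All sixty can be recorded as "SMN1 c.840C detected; no evidence of homozygous exon 7 loss by research screen" and used as the comparison cohort. Copy number and carrier status should be recorded as undetermined, since roughly one carrier would be expected, and other SMN1 variants were not tested.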